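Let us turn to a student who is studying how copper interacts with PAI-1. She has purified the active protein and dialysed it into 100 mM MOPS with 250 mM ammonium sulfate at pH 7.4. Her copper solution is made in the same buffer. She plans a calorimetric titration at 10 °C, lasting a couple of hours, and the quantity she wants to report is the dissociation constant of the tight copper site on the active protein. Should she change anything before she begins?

You may be eyeing that ammonium sulfate. It does cause trouble when we want copper to inactivate PAI-1, since the stabilising salt suppresses the loss of activity we are trying to measure. For a challenge at 37 °C, we would bring it down to about 100 mM.

But look at what she is reporting. She wants a binding constant, and the tight site still binds copper with nanomolar affinity in cold, high-salt buffer. She needs the protein to stay active throughout the run, because conversion to the latent form would leave her titrating a changing mixture. The salt and the low temperature both help her, so she should keep them.

She proceeds in the ordinary way. She matches the pH of the cell and syringe solutions, titrates copper into buffer alone to measure the dilution heat, and subtracts that from the protein run. She then fits the binding curve, allowing for copper's interaction with the buffer, and reports the constant with its conditions. It describes binding, and she makes no claim about an inactivating dose.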